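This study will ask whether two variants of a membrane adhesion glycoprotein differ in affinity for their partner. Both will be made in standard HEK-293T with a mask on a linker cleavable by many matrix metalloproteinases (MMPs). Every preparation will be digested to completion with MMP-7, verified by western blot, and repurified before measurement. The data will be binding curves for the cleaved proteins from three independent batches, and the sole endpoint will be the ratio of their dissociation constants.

The analysis needs no adjustment for the production host. Endogenous MMPs in HEK-293T can activate such constructs prematurely, which matters when a masked baseline is measured. Since that effect differs between labs, such work calls for a local check against unmasked and 3C-linker controls. Here every molecule is cleaved before measurement and no masked baseline enters the endpoint, so earlier cutting is harmless.

We will therefore retain standard HEK-293T without inhibitor, fit a dissociation constant for each batch, and report the ratio between variants with its confidence interval.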